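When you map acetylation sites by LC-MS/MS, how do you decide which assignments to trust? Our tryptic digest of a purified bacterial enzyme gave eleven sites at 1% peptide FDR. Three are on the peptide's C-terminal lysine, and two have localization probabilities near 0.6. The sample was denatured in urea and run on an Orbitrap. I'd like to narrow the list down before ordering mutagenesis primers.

I trust a site when the precursor mass is right, fragments bracket the lysine and it recurs in independent digests. A 1% peptide FDR doesn't control site errors, so I'd filter in this order:

1. Search again with carbamylation allowed on lysines and peptide N-termini. Urea adds 43.006 Da, which can pass for acetylation (42.011 Da) when isotope errors are allowed. Check the monoisotopic peak and expect mass errors within about 5 ppm.
2. Set aside the three C-terminal sites, unless one is the protein's own last residue. Trypsin rarely cuts after acetyllysine, so real sites normally appear as missed cleavages.
3. Require localization of at least 0.75, and preferably 0.9 for mutagenesis. The two near 0.6 may be acetylated peptides with uncertain positions, which targeted MS/MS or a Glu-C digest could resolve.
4. Inspect the remaining spectra for flanking b or y ions and the ion at m/z 126.091, which supports acetyllysine but doesn't locate it.

That leaves about six candidates at most, which I'd confirm in a fresh digest using deoxycholate instead of urea. Prioritize conserved lysines near the active site with appreciable occupancy, because overexpressed bacterial proteins often pick up trace acetylation from acetyl phosphate. A synthetic peptide can settle any important but doubtful site. Then order arginine and glutamine substitutions for the best three or four.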